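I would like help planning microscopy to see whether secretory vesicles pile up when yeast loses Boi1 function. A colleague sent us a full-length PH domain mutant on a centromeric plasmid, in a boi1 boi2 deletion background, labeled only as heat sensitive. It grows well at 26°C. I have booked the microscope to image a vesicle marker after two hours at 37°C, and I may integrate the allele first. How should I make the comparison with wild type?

First establish where this mutant stops growing. Such alleles can fail at 35°C yet grow at 37°C, possibly because heat raises PI(4,5)P2 and supports the weakened domain. Normal images at 37°C could then wrongly suggest that Boi1 is unnecessary for vesicle traffic.

Spot dilutions of your marked strain and its parent at 26°C, 33°C, 35°C and 37°C, and score after two days. Image both at 26°C and at the restrictive temperature, probably 35°C, measuring it at the sample. Keep the allele on its plasmid, since integration has failed to yield such mutants.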